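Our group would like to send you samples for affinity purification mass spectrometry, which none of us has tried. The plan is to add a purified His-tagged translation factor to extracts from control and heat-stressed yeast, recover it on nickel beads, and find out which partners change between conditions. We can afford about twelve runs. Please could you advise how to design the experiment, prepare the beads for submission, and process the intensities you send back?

I'd use four independent cultures per condition with bait, plus two bead-only controls per condition, each from pooled extracts. Both sets of controls matter because heat stress changes what sticks to nickel.

- Pilot the pull-down on a gel first. Start with 2 mg of extract, 10 to 20 µg of bait and 20 µL of beads for an hour at 4 °C, in HEPES pH 7.5, 150 mM potassium acetate, 5 mM magnesium acetate, 20 mM imidazole and EDTA-free protease inhibitors.
- Harvest quickly by filtration and freeze, since glucose-free washes themselves inhibit translation. Match protein concentrations after clearing, and process conditions side by side. Omit RNase unless you want to exclude RNA-bridged partners.
- Wash three times in binding buffer, then twice in 50 mM ammonium bicarbonate, changing tubes for the last wash. Freeze the drained beads for on-bead digestion, avoiding detergent and keratin. Confirm shipping with us beforehand, and include the bait sequence.
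- In Perseus or limma, use log2 intensities, remove contaminants and keep proteins measured in at least three bait replicates of either condition. Select those enriched over beads, normalize to bait, and compare conditions with a moderated test at 5% FDR. List all-or-none hits separately.

Save some of each input to blot for your best hits, because an apparently lost partner may simply have aggregated and pelleted after heating.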